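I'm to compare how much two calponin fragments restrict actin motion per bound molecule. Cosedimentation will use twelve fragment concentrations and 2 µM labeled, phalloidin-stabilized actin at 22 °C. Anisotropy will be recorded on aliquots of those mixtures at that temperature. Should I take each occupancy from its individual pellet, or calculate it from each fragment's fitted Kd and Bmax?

Using fitted constants means letting one assay supply the denominator for another. Such constants are only apparent, and can mislead when carried to a new concentration. On fivefold diluted actin, one fragment can bind about half the predicted amount while its relative behaves, so the first looks half as effective as it is.

That error needs a change of conditions, though, and my cuvettes will hold the very mixtures that I spin. Each fragment's occupancy is being measured where its effect is measured, and the curve merely smooths the scatter between pellets.

I'll fit each fragment with the usual allowance for ligand depletion, calculate occupancy from its Kd and Bmax, and plot restriction against that.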